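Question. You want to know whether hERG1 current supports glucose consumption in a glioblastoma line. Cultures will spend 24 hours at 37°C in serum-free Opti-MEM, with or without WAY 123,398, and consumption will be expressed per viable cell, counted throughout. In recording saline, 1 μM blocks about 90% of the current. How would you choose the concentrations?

Model answer. Fewer cells would consume less glucose, but the counts already allow for that. Less obvious is the change of solution between characterizing the inhibitor and using it. Potency can fall with such a change, perhaps through binding or breakdown, leaving the target partly active.

For WAY 123,398 the mechanism is unknown, but a quarter of an hour in warm, serum-free Opti-MEM removes much of the effect of 1 μM. That dose would understate any metabolic contribution of hERG1, and might hide it altogether.

I would therefore choose concentrations by testing drug incubated in the assay medium. I would compare a 1 to 40 μM series in fresh saline, after 15 minutes in medium, and after 24 hours in medium with cells, including drug-free controls. For each, I would record hERG1 tail current at −120 mV after 10 seconds at 0 mV. The glucose series should reach a dose that blocks strongly after the full day, with a line lacking hERG1 but expressing related EAG channels as a specificity control. Unchanged consumption is informative only at such a verified dose.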